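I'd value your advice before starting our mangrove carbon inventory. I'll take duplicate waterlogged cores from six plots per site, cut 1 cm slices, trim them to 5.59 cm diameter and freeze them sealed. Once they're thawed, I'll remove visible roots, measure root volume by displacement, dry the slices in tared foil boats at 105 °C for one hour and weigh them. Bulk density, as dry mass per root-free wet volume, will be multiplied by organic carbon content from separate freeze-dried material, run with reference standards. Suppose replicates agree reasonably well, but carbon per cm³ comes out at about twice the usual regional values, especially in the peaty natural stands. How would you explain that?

Oven drying only gives dry mass once the weight stops falling, and any remaining water gets counted as soil. Your slices are about 24.5 cm³, so a waterlogged peaty one might hold roughly 20 g of water and 5 g of solids. Would an hour at 105 °C remove that? Almost certainly not. Evaporation keeps the slice cool, peat holds water stubbornly, and such samples usually need a day or more. Leaving just 5 g behind would double the bulk density.

The carbon percentage comes from freeze-dried material, so nothing cancels that error, and the reference standards can't see it. Peat would be worst affected because it has the most water per gram of solids, and equally sized slices dried alike could still agree reasonably well.

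I'd therefore explain the doubling as incomplete drying before believing the stands are unusually rich. Dry to constant mass, probably 24–72 hours, cooling in a desiccator before each weighing. If you've kept slices already measured, redry them and recalculate, and I'd expect the values to drop substantially.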